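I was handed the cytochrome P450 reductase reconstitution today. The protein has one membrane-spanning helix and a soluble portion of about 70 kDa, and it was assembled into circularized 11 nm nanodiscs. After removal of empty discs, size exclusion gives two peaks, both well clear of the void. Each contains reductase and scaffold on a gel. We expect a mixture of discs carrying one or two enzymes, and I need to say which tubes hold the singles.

My first thought is that the doubles come out first. Is there any reason to doubt that here? The order can reverse when a protein fills much of a circularized disc and has little bulk outside the membrane. A second copy then replaces a lot of lipid within a belt that cannot lengthen. The compact particle may run late, even alongside singles made with a smaller scaffold.

This reductase crosses the membrane with just one helix, though. The bilayer is about 11 − 2 = 9 nm wide, so two helices fit easily. Each displaces roughly 2P/0.6 lipids, where P is its footprint in nm². Taking P as 1.2 gives four lipids, or about 3 kDa. Meanwhile, the extra enzyme hangs 70 kDa outside the disc. It should plainly make the particle larger.

I'll therefore read the trace in the usual way, with two copies in the earlier peak and one in the later. I'll pool the later peak, leave out the overlapping tubes, and pass it on for the activity assays.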